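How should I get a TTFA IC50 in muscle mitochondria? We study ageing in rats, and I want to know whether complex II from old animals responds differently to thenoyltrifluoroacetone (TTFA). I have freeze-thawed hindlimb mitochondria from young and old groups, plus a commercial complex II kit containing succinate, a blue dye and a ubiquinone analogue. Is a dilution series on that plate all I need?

Best answer: The kit's ubiquinone analogue competes for TTFA's site, so it will tend to understate potency. Use succinate:cytochrome c reductase without any quinone supplement. Load matching uninhibited complex II activity from both groups, or an activity difference could masquerade as altered sensitivity. Preincubate with 10 mM succinate, cyanide and rotenone, add TTFA, then start with 50 µM oxidized cytochrome c and track 550 nm. To check complex III, titrate again with glycerol-3-phosphate replacing succinate, still relying on the membrane's quinone. Assign the effect to complex II only if this second route needs far more TTFA.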